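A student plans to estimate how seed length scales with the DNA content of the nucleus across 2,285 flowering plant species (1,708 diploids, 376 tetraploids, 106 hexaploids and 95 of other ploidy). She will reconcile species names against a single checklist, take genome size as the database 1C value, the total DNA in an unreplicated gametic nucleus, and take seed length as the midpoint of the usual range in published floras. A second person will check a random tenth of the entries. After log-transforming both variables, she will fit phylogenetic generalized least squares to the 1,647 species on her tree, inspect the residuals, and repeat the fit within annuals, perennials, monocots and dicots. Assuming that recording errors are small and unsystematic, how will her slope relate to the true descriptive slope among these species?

The quantity being estimated is the slope of seed length on total nuclear DNA content, so each step can be judged by whether it changes that quantity.

Using 1C combines the size of a chromosome set with the number of sets, and about a quarter of these species are not diploid. This would matter if the question concerned DNA per set, or whether polyploidy itself enlarges seeds. Here, however, a tetraploid's extra DNA is part of the intended predictor. Even if polyploids influence the slope, they do so legitimately, and dividing by ploidy would answer a different question. Using 1C instead of 2C only shifts the intercept on a log scale.

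Reconciling names can merge cytotypes, and range midpoints only approximate typical seed length. Unsystematic error in seed length widens the interval, while error in genome size flattens the slope. As a rough illustration, an error of 0.04 log units against a spread of 0.5 causes less than 1% attenuation. A phylogenetic fit can magnify this by weighting small differences between close relatives heavily, but estimating Pagel's lambda limits that effect.

Matching to the tree also removes 638 species. That would shift the answer materially only if the omitted species followed a substantially different relationship, and nothing given suggests this. Strictly, the estimate describes the 1,647 retained species. The tree also reweights them, so the result need not equal an ordinary least squares line dominated by a few large families.

Her slope should therefore be close to the true phylogenetically adjusted descriptive slope, within sampling uncertainty and perhaps very slightly nearer zero. No ploidy correction is needed. She can report it as the scaling of seed length with 1C DNA content among these species, without implying that DNA content causes the difference.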